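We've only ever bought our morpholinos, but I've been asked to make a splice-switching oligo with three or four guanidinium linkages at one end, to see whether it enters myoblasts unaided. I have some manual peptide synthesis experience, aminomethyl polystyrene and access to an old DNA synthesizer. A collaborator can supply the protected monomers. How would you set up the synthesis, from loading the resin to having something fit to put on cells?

I'd work manually in fritted syringes at 5 to 10 µmol, since polystyrene swelling complicates the synthesizer and sulfur from guanidine couplings can block its tubing. Load the first monomer as its 5'-succinate through an aminohexanoic spacer, at about 0.2 mmol/g, then cap.

Each cycle, detritylate with cyanopyridinium trifluoroacetate, neutralise, couple and cap, monitoring trityl release. Couple chlorophosphoramidates twice (3 equivalents, ethylthiotetrazole, N-ethylmorpholine, dry NMP). For guanidinium linkages, use Fmoc-thioureas with iodine and a large excess of N-ethylmorpholine in DCM. Avoid tetramethylpiperidine, which competes with the morpholino NH for the carbodiimide. Rehearse on a short oligo first, especially with C or G thioureas.

Remove Fmoc with piperidine, then cleave in concentrated ammonia, sealed, at 55 °C overnight. Purify trityl-on by reversed-phase HPLC, detritylate briefly, desalt and confirm the mass.

Exchange out trifluoroacetate, sterile-filter and quantify by UV. Test 0.5 to 10 µM by RT-PCR against your purchased morpholino, with and without Endo-Porter.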